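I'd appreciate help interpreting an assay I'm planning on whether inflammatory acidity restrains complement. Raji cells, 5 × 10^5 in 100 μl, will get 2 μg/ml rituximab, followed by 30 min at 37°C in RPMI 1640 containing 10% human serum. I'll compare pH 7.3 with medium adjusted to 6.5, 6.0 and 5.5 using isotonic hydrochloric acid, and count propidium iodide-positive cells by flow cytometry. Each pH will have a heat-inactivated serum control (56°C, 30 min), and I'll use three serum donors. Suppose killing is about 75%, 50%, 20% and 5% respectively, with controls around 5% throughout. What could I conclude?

The obvious reading is that acidity inhibits complement-dependent killing in a graded way. After subtracting the 5% background, killing is about 70, 45, 15 and 0 percentage points, which is roughly 35% inhibition at pH 6.5, 80% at 6.0 and complete inhibition at 5.5. The flat heat-inactivated controls indicate that killing needs heat-labile serum activity and that acid alone is not lethal over 30 min.

That reading would change if acid loosened rituximab from CD20, since poorly coated cells recruit little C1q, and your controls would look the same either way. However, coating would have to fall substantially by pH 6.5 and severely by 6.0. Most IgG antibodies bind well in this range, and stripping them from cells usually takes a pH near 3. Some have unusually pH-sensitive binding sites, so a contribution at 5.5 is possible, but most of your effect has already appeared by 6.0. Complement, by contrast, depends on successive assembly steps and serine proteases that slow as their catalytic histidine becomes protonated, so modest losses at each step compound. Poor coating is therefore an unlikely explanation for the trend.

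If all three donors show this pattern, you can conclude that acidity restrains complement-mediated killing of rituximab-treated Raji cells, without assigning the effect to a particular step. The results at pH 6.5 and 6.0 are the most relevant to inflamed tissue.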